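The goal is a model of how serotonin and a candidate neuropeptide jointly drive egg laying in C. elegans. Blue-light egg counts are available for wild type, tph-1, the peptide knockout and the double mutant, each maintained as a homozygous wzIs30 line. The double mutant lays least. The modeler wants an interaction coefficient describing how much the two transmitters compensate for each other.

A coefficient computed from these lines could show compensation where none exists. With two copies of wzIs30, some animals develop faulty HSNs, and backgrounds may differ in vulnerability.

Write each observed mean as S × k, where S is laying with intact neurons and k is the share remaining after damage. Label the groups w, t, p and d for wild type, tph-1, peptide and double. The multiplicative interaction is I = (Sd × Sw)/(St × Sp), but the data give I × (kd × kw)/(kt × kp). Extra damage in the double mutant alone pushes this below one, resembling redundancy. The k values are unmeasured, so no numerical correction is available.

Bring them toward one experimentally. For all four backgrounds, cross Tg/Tg males with otherwise matching hermaphrodites lacking the transgene, Tg. Collect YFP-positive L4 daughters, which are Tg/+, give them retinal for 24 hours, and recount, including no-retinal controls. Verify HSN somata, processes and vulval synapses in all four. Fit I only if these look normal, and report latencies and nonresponder fractions too.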